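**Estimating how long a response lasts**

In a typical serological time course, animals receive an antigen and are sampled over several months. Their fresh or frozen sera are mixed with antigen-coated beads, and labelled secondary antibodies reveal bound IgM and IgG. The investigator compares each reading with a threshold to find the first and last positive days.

A quick reading may place onset too late and disappearance too early. Active complement can cut signals roughly two- to tenfold, hiding weak responses while strong controls stay positive. Dilution may restore abundant IgG yet miss scarce IgM. Instead, heat serum at 56°C for 30 minutes, then test at 1:20. Set each isotype's cutoff at the mean plus three standard deviations of about 25 identically heated negatives. Because laboratories report mixed results, first compare heated and unheated aliquots, and adopt heating only if weak positives stand out better.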